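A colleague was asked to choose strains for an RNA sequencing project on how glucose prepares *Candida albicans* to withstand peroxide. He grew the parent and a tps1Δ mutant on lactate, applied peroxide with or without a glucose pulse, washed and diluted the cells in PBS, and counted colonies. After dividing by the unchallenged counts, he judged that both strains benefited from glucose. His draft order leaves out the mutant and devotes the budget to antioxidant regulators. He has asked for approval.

**Review**

Please hold the order. Omitting the mutant assumes that trehalose is dispensable, which these plates cannot establish. PBS itself can kill lactate-grown tps1Δ cells within 20 minutes, probably by hypoosmotic shock.

Dividing by unchallenged counts looks like a control for this, but it leaves true survival multiplied by a second ratio: the fraction of challenged cells that withstand handling over the fraction of unchallenged cells that do. Should glucose alter that ratio, handling could create an apparent benefit or hide a real one. No established factor can repair the existing numbers, so new plates are needed.

First, confirm that the strains are prototrophic and carry matching markers. Uridine auxotrophy matters especially, since UDP-glucose supplies trehalose synthesis.

Second, and most importantly, measure the handling loss. Split untreated, pulsed and challenged samples of each strain among PBS, fresh growth medium and 1 M sorbitol. Leave them for 20 minutes, or the longest time that washing and plating take. Express the resulting counts relative to medium. PBS is acceptable only if recovery is unaffected throughout.

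Third, rerun the assay with sterile 1 M sorbitol in all washes, quenches and dilutions, assuming it passes that check. Treat the parent identically. Four tenfold steps, each 100 µl into 900 µl, bring 10⁷ cells/ml to about 100 colonies per 100 µl. Spread without delay, and include less dilute tubes after peroxide.

Fourth, titrate peroxide by strain, lowering the mutant's dose until a change in either direction is measurable. Its pulsed and unpulsed samples must receive the same dose.

Fifth, measure trehalose on both sides of the challenge, because the effect of glucose on accumulation may appear only during stress.

Assayed this way, the mutant is likely to gain no protection from glucose, although the diluent's own share in that change is unresolved. If so, it belongs in the sequencing order.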